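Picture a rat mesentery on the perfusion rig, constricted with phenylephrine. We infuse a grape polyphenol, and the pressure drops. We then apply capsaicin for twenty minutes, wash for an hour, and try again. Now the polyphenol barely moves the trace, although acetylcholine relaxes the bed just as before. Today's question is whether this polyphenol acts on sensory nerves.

Isolate the nitric oxide component of acetylcholine's response first. In companion beds, block prostanoids with 10 µM indomethacin and hyperpolarization with 70 mM potassium replacing sodium, then compare capsaicin with vehicle.

Why bother? Capsaicin makes nerves release CGRP, a peptide that can virtually silence stimulated endothelial nitric oxide production within the hour. Prostanoids step in, so ordinary acetylcholine testing misses it.

If the isolated response falls while a nitric oxide donor still works, you have impaired the endothelium too. Your polyphenol is "capsaicin-sensitive", and either nerves or nitric oxide could explain that.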